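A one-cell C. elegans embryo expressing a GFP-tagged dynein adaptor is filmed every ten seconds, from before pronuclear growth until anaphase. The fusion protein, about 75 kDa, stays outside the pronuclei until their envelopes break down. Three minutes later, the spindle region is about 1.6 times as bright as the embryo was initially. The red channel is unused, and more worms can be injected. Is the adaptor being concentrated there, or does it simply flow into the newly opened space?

Write the protein's spindle intensity as S(t) = B × P(t) × E(t). B is the initial embryo brightness, P describes passive entry and available space, and E is the additional enrichment we want. Dividing by B gives N_protein = P × E.

An injected tracer obeys N_tracer = P × f, where f is its own enrichment. Once both have equilibrated, and assuming they can access the same space:

N_protein/N_tracer = E/f.

The ratio therefore recovers E only if f is one. Size-matched dextran fails that condition because it accumulates in the spindle region after breakdown. If f were 1.5, a true enrichment of 1.6 would read as 1.07. Different dextran sizes accumulate with similar timing, so choose by chemistry first. Polyethylene glycol (PEG) does not accumulate, which leads to this procedure.

1. Choose nonreactive rhodamine-PEG that intact pronuclei exclude, trying 20–40 kDa because PEG is bulky for its mass.
2. Inject the gonad and wait at least three hours.
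3. Image the tracer alone. Its spindle-to-cytoplasm ratio should rise to about one. Change dye or polymer if it clearly overshoots. Check the plateau against free GFP in separate embryos.
4. Measure mean spindle intensity in both channels with centrosomes masked, aligning movies by tracer entry.
5. Divide each channel by its mean embryo intensity before pronuclear growth to obtain N.
6. After PEG plateaus, calculate E = N_protein/N_PEG. Report both N curves with E, and recheck the tracer if the correction is large.

E above one indicates enrichment beyond passive entry, though it does not establish specific binding. The polymer difference is unexplained and rests on limited evidence, while the PEG size and the division are reasoned proposals. Step 3 tests the key assumption in your own embryos.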